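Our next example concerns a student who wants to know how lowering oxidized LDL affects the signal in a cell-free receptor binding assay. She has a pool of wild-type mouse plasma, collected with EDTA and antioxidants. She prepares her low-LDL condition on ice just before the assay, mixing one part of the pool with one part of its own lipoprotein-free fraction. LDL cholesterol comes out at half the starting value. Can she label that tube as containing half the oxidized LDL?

Yes, she can. Remember when cholesterol misleads us: a drug lowers LDL in a living mouse, the animal keeps oxidizing what remains, and greater oxidation per particle can cancel the fall in number. Now look at where her reduction happened. She diluted protected plasma in a cold tube and used it immediately. Both conditions contain the same population of particles, equally oxidized, so half the LDL means half the oxidized LDL. Her cholesterol reading confirms the dilution, and she should run the binding assay as planned.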